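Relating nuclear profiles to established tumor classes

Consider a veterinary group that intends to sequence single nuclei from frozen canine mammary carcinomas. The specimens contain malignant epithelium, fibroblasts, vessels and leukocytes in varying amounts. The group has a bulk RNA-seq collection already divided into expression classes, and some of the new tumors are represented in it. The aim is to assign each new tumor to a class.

Adding a tumor's counts across nuclei gives a pseudo-bulk profile. Including every nucleus seems the natural imitation of whole tissue, yet in some human neuroendocrine tumors, normal nuclei occasionally carry that profile away from its bulk partner, and a sum of neoplastic nuclei alone restores the match. Results are not uniform between laboratories, and the benefit is unestablished in canine tumors, so the group should test both versions.

First identify neoplastic nuclei by marker expression and verify them with inferred copy number. Form both sums for each dog. Quantile-normalize them to the reference distribution, correct platform effects separately in each set, and project them into the fixed bulk embedding. For every tumor measured both ways, record whether each sum receives the bulk sample's class and how strongly it correlates with that sample. Look particularly at any class defined by stromal or immune genes, since the restricted sum discards that signal.

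If the versions perform equally, either will serve. Otherwise, classify the remaining dogs with the version that agrees better across the paired tumors.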